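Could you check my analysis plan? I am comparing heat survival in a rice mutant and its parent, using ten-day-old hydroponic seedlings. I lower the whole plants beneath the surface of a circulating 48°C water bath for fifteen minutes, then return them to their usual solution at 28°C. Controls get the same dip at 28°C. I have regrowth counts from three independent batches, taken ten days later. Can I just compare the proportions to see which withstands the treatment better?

Your counts arise from acute heat injury and subsequent recovery. When seedlings spend days in hot air, deaths can also reflect shoots drying faster than submerged roots can supply them, and testing at two humidities helps separate the causes. Your shoots were underwater throughout a brief exposure, so they could not dry during heating. Go ahead with the ordinary comparison. Check that the controls survived, compare genotypes using a binomial model that accounts for batch, and report the difference with a confidence interval as tolerance of this short shock.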